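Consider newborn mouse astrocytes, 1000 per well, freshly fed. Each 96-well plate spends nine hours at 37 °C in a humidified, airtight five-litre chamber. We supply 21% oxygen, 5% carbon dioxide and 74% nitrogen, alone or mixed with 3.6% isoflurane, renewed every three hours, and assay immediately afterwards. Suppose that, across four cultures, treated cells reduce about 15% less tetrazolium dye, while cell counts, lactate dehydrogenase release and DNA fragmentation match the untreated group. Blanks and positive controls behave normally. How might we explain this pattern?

Let's follow a cell through its nine hours. Could it run short of oxygen? Adding vapour takes us from 21% to about 20.2%, and the chamber holds a litre of oxygen. Even a full plate, about 100,000 cells, uses only microlitres between renewals, as a rough estimate. We can dismiss hypoxia, and so few cells will hardly deplete fresh medium.

What the treated cell does experience is isoflurane entering its membranes, where it can alter mitochondrial respiration and other activity. When we open the chamber, the anaesthetic starts escaping, but we add dye before metabolism has necessarily recovered. Could we mistake that state for death? Dye reduction depends on reducing activity per cell as well as cell number, and a 15% shift needs no killing. Losing that many cells should show in our counts or lactate dehydrogenase release, and neither moves, nor does DNA fragmentation.

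So our likeliest explanation is that the same number of intact astrocytes each reduce about 15% less dye: a metabolic effect of isoflurane, without detectable death at this time. To learn whether it reverses or precedes injury, we would repeat the measurements after a day's washout.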